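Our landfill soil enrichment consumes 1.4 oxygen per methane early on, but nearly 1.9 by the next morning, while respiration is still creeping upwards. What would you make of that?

My best bet is that growth is becoming limited, probably by nitrogen or oxygen, while methane oxidation continues. Complete oxidation takes two oxygen per methane, so 1.4 suggests that about half the carbon is retained, and 1.9 only a tenth. Slow growth, perhaps on fixed N₂, would keep respiration creeping up. So could oxygen limitation if your gas has only a few percent oxygen, since uptake can then take hours to level off.

Alternatively, heterotrophs may be catching up and burning what the methanotrophs released. With ammonium in the medium, nitrification could add oxygen demand too.

Check ammonium, nitrate, nitrite and pH, then split the culture and give half 5 mM nitrate. Faster respiration and a ratio falling towards 1.4 would confirm nitrogen shortage. Also try a smaller fill, where faster respiration per litre points to gas transfer. If nothing changes, try phosphate and trace elements, and briefly withhold methane from one flask. Substantial continuing oxygen uptake points to other organisms or stored carbon.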